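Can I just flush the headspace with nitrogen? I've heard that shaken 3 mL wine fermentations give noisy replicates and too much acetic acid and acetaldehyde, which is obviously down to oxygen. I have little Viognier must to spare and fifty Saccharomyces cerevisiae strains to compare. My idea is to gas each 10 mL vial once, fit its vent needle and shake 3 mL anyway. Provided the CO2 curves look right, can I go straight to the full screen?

Mean CO2 curves from shaken 3 mL vials look normal even when acetic acid and acetaldehyde are far above wine levels. Your proposed check could therefore pass whether or not the flush helped.

Oxygen uptake is also only one possible explanation. Shaking might instead suspend the yeast unevenly and strip gases, and flushing would prevent neither. What is known is that the small fill and shaking together give the excess, and that replicates are tightest in static 5 mL, looser in shaken 5 mL and loosest in shaken 3 mL. Findings aren't uniform across labs, so spend a little must on your own comparison.

1. Inoculate one batch with one strain. About 100 mL will cover the test.
2. Prepare six vials each of static 5 mL, shaken 5 mL, shaken 3 mL and flushed, shaken 3 mL. The unflushed 3 mL group lets you see what the nitrogen changes.
3. Run them together at 24 °C with 26G needles, using 175 rpm for the shaken groups. Follow weight loss to completion, which will take longer without shaking.
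4. Assay acetic acid and acetaldehyde in every vial. Shaken 5 mL usually gives less acetic acid than static, probably through mild aeration.
5. Reject any condition far above ordinary wine, which has around 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde.
6. Work out means, standard deviations and coefficients of variation for kinetics and both compounds. Look for an advantage in both measures of scatter, since a lower mean alone inflates the coefficient.

Static 3 mL would also save juice, but it needs its own six vials before you rely on it.

Adopt a smaller fill only if it gives wine-like concentrations and replicates as tight as static 5 mL. Otherwise use 5 mL, even if that means fewer strains. Keep the shaker if those vials repeat at least as well, and go static if standing vials are clearly tighter.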